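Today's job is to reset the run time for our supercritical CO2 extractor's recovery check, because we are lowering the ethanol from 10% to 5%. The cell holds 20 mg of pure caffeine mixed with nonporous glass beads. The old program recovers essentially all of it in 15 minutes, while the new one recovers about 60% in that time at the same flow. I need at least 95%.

Can I simply run longer? With plant material I would hesitate, because a weaker fluid can level off at a lower yield, possibly through retention in the tissue. Evidence on that is mixed, and I would check by measuring a separate curve for each condition.

This cell, though, contains a weighed pure compound on nonporous glass. There is no tissue to retain it, and the new fluid clearly dissolves it. Fresh fluid will keep carrying caffeine away until it is gone, so the available amount is 20 mg under either program. The ordinary rate calculation is appropriate.

Using recovery = 1 − exp(−kt), I get k = −ln(0.40) / 15, or about 0.061 per minute. Reaching 95% takes −ln(0.05) / 0.061, which is about 49 minutes. If the fluid leaves the cell saturated, recovery will rise more nearly linearly and finish sooner, so this estimate is probably generous.

I will program 55 minutes and compare the collected caffeine with the weighed amount, as we always do for this check.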